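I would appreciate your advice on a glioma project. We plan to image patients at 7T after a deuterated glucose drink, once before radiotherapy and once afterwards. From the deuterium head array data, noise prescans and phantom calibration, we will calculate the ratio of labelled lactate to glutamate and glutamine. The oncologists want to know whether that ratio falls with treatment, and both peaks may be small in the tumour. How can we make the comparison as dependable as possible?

A ratio of small peaks is sensitive to noise, so begin with acquisition. Your magnet room lights can add noise to the deuterium channels. Shutting off their main breaker reduces it, and using only the switch by the door probably falls short of that.

Ask facilities to locate the breaker, account for everything it powers and agree to your using it. Patients must still have the intercom, ventilation, oxygen monitoring and emergency lighting. Discuss the darkness with each patient beforehand. After closing the RF door, turn the breaker off and satisfy yourself that you can monitor them properly. Record the noise prescan and the images in that state, and relight the room before bringing them out. I would also isolate the lights for the phantom, as insurance for the assumption that its noise covariance resembles the patient's.

I cannot say how much your ratios will benefit. The noise effect is known from a single room and head coil, and its impact on metabolite estimates is not established. Repeated noise-only phantom scans in each lighting state will show whether it helps at your site. Meanwhile, specify breaker off for both visits.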